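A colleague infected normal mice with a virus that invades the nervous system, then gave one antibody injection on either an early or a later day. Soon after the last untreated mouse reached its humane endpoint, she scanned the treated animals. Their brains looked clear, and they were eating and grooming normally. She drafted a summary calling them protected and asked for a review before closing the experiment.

Counting these mice as protected could greatly overstate survival. One dose may only postpone disease, even with intact immunity, because virus can keep replicating at the inoculation site while brain scans stay clear. It can rebound two to three weeks after dosing and kill more than two months after infection. Follow survivors for months, imaging the inoculation site, spine and brain, then check tissues by quantitative RT-PCR. Earlier dosing usually works better, with thin evidence for exceptions. Results vary between labs, so check long-term survival separately for each dosing day.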